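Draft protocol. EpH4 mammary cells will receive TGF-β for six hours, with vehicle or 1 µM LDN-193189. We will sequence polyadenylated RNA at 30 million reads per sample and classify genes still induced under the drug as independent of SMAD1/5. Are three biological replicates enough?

Comments. The classification treats an inhibited pathway as absent. Blocking one step can leave activity that responsive readouts still register. A light-controlled RNA editor, for instance, edits in darkness because light governs only the recruitment of its enzyme. Here, genes needing little phospho-SMAD1/5 could be labelled independent, however many replicates you run.

This dose abolishes BMP-induced SMAD1/5 phosphorylation but only weakens the TGF-β-induced signal, possibly because inhibited ACVR1 still offers SMAD1/5 to TGFBR1. Before settling replication:

1. Add 0.125–0.25 µM SB-431542 to the LDN-193189 to remove the remainder.
2. Blot at one hour, choosing the lowest dose giving baseline phospho-SMAD1/5 and nearly normal phospho-SMAD2.
3. Confirm that ID1 induction falls while JUNB induction persists.
4. Estimate replicate numbers from the variability under that combination.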